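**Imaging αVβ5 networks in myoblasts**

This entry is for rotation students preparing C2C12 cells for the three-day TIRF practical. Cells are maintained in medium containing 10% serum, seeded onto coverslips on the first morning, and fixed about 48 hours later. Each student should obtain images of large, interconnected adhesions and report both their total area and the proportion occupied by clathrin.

1. Coat with fibrillar collagen I, because it yields networks within three days, whereas vitronectin takes about ten. This comparison rests on limited imaging, so include a vitronectin coverslip.
2. Spread cold, neutralized collagen very thinly, because TIRF reaches only 100–200 nm. Polymerize for 30 minutes at 37 °C and seed while it is wet.
3. Outline networks by αV and stonin1 together, because integrin alone includes focal adhesions and clathrin misses most network area.
4. Divide the clathrin-positive area within that outline by network area, so that plaques are measured separately.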